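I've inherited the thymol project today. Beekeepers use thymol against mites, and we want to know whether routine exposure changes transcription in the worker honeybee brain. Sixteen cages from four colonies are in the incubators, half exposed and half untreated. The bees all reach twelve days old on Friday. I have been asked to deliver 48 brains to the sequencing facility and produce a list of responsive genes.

Taking three per cage would be easy, but I wouldn't know what I had taken. Darkness doesn't stop workers from splitting into nurse-like and forager-like states by day 8. That split can show up in about ten times as many brain genes as microbiota treatment does, and I can't assume thymol will outweigh it.

So I'll draw ten per cage randomly and fetch reference nurses and pollen foragers from our hives. I need body weights, gut weights and blind hypopharyngeal gland scores from 1 to 5. The brains can wait at −80°C while I run hexane extracts of the unwashed, gutted abdomens through the GC–MS. Ward clustering on Euclidean distances between hydrocarbon proportions will show who groups with the foragers. Those bees should also be lighter and have poorer glands.

Could thymol alter maturation itself? I'll check all 160 with a binomial mixed model. If it does, I'll select randomly and show adjusted and unadjusted results. Otherwise, my rule is equal state proportions in both arms. My expression model will contain treatment, state and batch, with cage nested in colony as random effects.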